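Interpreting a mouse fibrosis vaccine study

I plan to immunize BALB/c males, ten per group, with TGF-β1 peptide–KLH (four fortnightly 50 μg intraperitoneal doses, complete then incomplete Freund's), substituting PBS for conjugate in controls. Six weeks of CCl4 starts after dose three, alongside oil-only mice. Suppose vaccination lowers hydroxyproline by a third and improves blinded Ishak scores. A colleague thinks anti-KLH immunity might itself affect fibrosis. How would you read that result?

Carrier conjugation was developed to raise antibodies against small, poorly immunogenic molecules. Treating the carrier as a bystander in a disease model assumes that immunity to it recognizes neither the affected tissue nor the cause of injury. That can fail in schistosomal fibrosis, because KLH shares glycan epitopes with the parasite. CCl4, however, injures through reactive metabolites and supplies no such antigen, and KLH has no close mouse counterpart.

The colleague's concern therefore rests on a general cytokine shift, since interferon-γ can restrain fibrosis and IL-13 can promote it. To explain the result, KLH would have to remove a third of liver collagen despite six weeks of repeated injury. Yet PBS replaces only the conjugate, so both groups receive Freund's adjuvant, the dominant nonspecific stimulus. The additional effect of KLH is probably small, with little reason for KLH-specific T cells to be persistently activated in the liver.

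The result is best read as a real antifibrotic effect of the vaccine, supported by both chemistry and histology, and most likely caused by TGF-β1 neutralization. Neutralizing serum activity and reduced hepatic phospho-Smad2/3 would strengthen that attribution. A KLH-only arm would formally exclude a carrier contribution, but its absence does not overturn this reading.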